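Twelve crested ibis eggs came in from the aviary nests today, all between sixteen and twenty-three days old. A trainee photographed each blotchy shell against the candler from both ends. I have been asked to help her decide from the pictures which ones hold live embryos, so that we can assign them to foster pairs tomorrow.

When an embryo dies, the contents break down and the air cell loses its clean outline. That change can show through blotches that hide vessels and blood rings, so insisting on vessels could cost us living chicks.

These eggs are old enough for the outline to have sharpened. I will ask her to check each blunt-end picture, marking crisp outlines as probably alive and fuzzy ones as probably dead or infertile. The cue hasn't been validated alone, so our senior keeper will check her calls by candling before we give up on any egg.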